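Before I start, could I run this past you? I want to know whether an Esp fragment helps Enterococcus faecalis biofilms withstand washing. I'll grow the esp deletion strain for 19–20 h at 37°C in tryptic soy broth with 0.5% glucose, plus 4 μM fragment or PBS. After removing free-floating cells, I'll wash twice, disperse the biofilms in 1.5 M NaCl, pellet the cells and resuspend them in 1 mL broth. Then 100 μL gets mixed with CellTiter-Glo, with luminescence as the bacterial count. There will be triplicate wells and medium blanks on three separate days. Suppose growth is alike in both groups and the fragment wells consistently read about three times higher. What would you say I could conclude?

Let's follow the cells from the well to the luminometer. Growth is alike, so the fragment isn't simply giving us more bacteria overall. Removing the medium and washing discards loose cells, which is the separation we want, and also removes most free fragment and extracellular ATP.

Next come the salt and the spin, where cells could stay on the plastic or escape the pellet. E. faecalis tolerates salt well, so brief exposure should cause little killing. To create our result, recovery would have to be three times worse in the PBS group. If the fragment makes biofilms harder to disperse, we would instead leave more treated cells behind and underestimate its effect. Salt carryover is small too: roughly 20 μL left on a pellet adds only 30 mM after resuspension, equally in both groups.

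Now we turn cells into light. CellTiter-Glo is designed for mammalian cells and may extract enterococcal ATP incompletely, but a shared extraction fraction cancels in the ratio. Could the fragment triple extraction or ATP per cell? We have the same strain, grown equally, then washed, salt-treated and placed in the same fresh broth. Modest differences are possible, but a threefold one is unlikely with comparable handling times. Clumping in treated samples would tend to hinder extraction, and saturation would compress the higher reading, so both would shrink the difference. The blanks account for broth background. A dilution series and plate counts would refine the exact cell ratio, but the direction is unlikely to depend on them.

We can conclude that 4 μM fragment, present during growth, leaves substantially more viable bacteria in the washed biofilm of the deletion strain, about threefold as measured by ATP. That supports the fragment helping these biofilms withstand washing, while leaving open whether it acts through attachment to the surface or cohesion between cells.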